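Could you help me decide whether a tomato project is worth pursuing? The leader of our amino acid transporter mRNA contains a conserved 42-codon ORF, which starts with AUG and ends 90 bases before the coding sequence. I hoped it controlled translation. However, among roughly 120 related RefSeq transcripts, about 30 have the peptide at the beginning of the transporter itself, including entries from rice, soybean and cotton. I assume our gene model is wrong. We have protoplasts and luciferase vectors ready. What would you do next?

Keep the candidate for now. Genes with genuine regulatory upstream ORFs (uORFs) can also make fused splice variants. The established regulator in plant S-adenosylmethionine decarboxylase appears fused in up to roughly a quarter of homologous transcripts, across distant lineages. Rejecting everything with distant fusions would discard it too.

1. Search RefSeq transcripts with your uORF by tBLASTx, allowing E-values up to 2000 because the query is short. Retain hits that also match the transporter at an E-value below 0.1, in frame within the transcript's largest ORF.
2. Call a hit fused if the uORF match falls inside that largest ORF, in any frame. Call the others separate.
3. With at least ten transcripts, calculate fused / (fused + separate).
4. Score known regulators in the same database release. This comparison matters most. The plant rule is to set aside ratios of 0.3 or more, but confirm that it keeps your controls. Your rough 0.25 is unresolved, since true N-terminal fragments can score similarly.
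5. Require the same peptide region in at least three orders and, using one sequence per order, a median pairwise Ka/Ks below 0.5. This supports constraint under either explanation.
6. Inspect protein databases and annotated splice variants. If fusions are widespread, label the candidate ambiguous but still testable.
7. Build reporters with the native leader and with the conserved region frameshifted, restoring the frame before the stop. Normalize luciferase activity to a co-transfected control, then divide by normalized reporter mRNA.

Higher translation from the mutant supports sequence-dependent repression. No difference is inconclusive, as a metabolite or special condition may be required.

The cutoff has no measured error rates, and evidence for real regulators near it rests on one family. Passing does not prove function, and your sequence could serve both roles in different isoforms.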